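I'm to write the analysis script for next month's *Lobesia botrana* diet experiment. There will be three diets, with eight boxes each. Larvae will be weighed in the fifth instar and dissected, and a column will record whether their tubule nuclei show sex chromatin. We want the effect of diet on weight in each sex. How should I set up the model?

Before choosing terms, I notice that the column records an observation, while the model would treat it as an identity. Those agree only if the trait is visible in everyone who carries it. Where growth obscures a trait, the mistakes run one way and may even track the size I'm measuring.

Coding "no body" as male would put females into the male means. If diet also affects nuclear growth, the share misplaced might differ between diets and manufacture a diet-by-sex interaction. That last part is conjecture, but I couldn't exclude it from this spreadsheet.

What is known is that the W body of *L. botrana* females, clear in third instars, becomes tiny or disappears in the large nuclei of fifth instars, and is fragmented in adults. A well-stained negative at our sampling age doesn't tell me the sex. Even a measured detection rate would only correct the overall proportion, without telling me whose weight belongs where.

Since we need late weights, I'll ask now for testes or ovaries to be recorded at every dissection. I'll fit diet, gonadal sex and their interaction, with box as a random effect, and report unresolved negatives by diet as undetermined.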